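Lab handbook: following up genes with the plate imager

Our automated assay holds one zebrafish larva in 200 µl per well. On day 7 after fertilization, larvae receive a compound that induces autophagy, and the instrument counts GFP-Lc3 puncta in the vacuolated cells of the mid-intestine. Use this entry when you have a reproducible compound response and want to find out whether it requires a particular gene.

1. **On day 6, add ordinary morpholino directly to the wells at 20 µM.** Use 4 µl of 1 mM stock per 200 µl final volume. These enterocytes pinocytose it, and enough reaches its target without carriers or gavage. Oligo injected into eggs is largely spent by now.
2. **Fill sibling wells with matched control oligo.** Keep all assay oligos untagged, since fluorescein obscures GFP.
3. **Wait 24 hours, then add compound without washing.** Persistence after washout is unknown. Stable proteins need about 48 hours.
4. **Restrict counting to the uptake segment.** Map it with tagged oligo in spare larvae, because including unaffected gut weakens the signal.
5. **Verify activity, as the method has a short track record.** Measure your target protein in that segment. Also give larvae with intestinal GFP an untagged anti-GFP oligo for 48 hours, and look for partial dimming.
6. **Retest hits with another oligo and several doses.** This guards against off-target effects. Treat negatives as unresolved, because some protein remains.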